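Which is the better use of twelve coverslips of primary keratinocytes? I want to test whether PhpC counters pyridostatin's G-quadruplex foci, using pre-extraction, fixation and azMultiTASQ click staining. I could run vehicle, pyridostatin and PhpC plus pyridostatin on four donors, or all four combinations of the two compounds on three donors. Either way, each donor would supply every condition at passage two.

Best answer: Donor variation is what people usually raise, but both designs make their comparisons within donors.

The real difference is whether you observe the counteracting drug separately. If such a drug creates some of the signal it's meant to reduce, it looks less effective than it is, and extra replicates only make that bias more precise.

With your stain, PhpC alone can boost foci in cancer cells, around 1.5-fold in the nucleus and 4.5-fold outside it. This is thinly documented and unexplained, so keratinocytes may differ, but a similar rise could hand you a false negative.

Take the second design, which lets you read destabilization as a blunted rise above PhpC alone. Start with 20 µM PhpC, adding 2 µM pyridostatin after one hour and fixing four hours later. For each donor and compartment, check whether going from PhpC to the combination adds less, proportionally and absolutely, than going from vehicle to pyridostatin.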